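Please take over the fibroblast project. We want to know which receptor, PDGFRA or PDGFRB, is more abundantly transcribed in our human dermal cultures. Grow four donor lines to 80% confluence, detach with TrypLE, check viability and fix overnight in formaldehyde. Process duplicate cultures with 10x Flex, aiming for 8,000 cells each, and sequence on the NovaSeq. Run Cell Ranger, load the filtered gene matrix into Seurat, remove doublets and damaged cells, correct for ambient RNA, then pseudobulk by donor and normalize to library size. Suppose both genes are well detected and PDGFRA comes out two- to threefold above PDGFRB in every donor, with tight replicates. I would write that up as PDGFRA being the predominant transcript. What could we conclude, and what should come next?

Comparing two genes requires that a transcript of each has a similar chance of being counted. Several possible disturbances look small here. TrypLE can clip surface receptors, but a few minutes of detachment is short beside messenger RNA lifetimes that are typically hours. Ambient RNA and doublets should contribute little in viable, fairly uniform cultures. Sampling noise is also minor, since even one count per cell gives roughly 16,000 counts per donor, with a counting error near one percent.

The larger uncertainty lies in what Flex counts. It detects ligated probe pairs hybridized to fixed RNA, usually with about three pairs per gene, and Cell Ranger sums their counts. Yield therefore depends on the number of pairs retained, their hybridization and ligation efficiency, the accessibility of each site after crosslinking, and the isoforms covered. As a rough illustration, three pairs each recovered at 15 percent give 0.45 counts per transcript, whereas three at 6 percent give 0.18. Equally abundant transcripts would then differ 2.5-fold, which is the entire proposed effect.

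Library-size normalization divides both genes by the same number and leaves this bias intact. Every donor is measured with the same probes, so tight agreement is expected whether the difference is biological or technical. Deeper sequencing would only measure the biased ratio more precisely. Comparing one gene across donors is much safer, because its detection efficiency largely cancels.

The supportable conclusion is that both genes are expressed and that PDGFRA gives consistently more Flex signal. It may truly be more abundant, but there is a substantial risk that the ranking reflects the probes, and these data almost certainly cannot settle that. Before calling it predominant, the one addition should be reverse-transcription digital PCR on unfixed RNA from the same four lines at the same confluence, targeting constitutive exons and calibrated with quantified RNA standards for both genes. That would measure steady-state abundance on a common scale.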